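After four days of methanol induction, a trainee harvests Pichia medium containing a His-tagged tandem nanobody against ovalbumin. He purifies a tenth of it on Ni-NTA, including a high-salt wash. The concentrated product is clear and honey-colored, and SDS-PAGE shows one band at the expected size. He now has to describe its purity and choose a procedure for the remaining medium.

**1. Does the single band establish that the product is clean?**

No. It shows only that other proteins are scarce. The color suggests a yellow Pichia pigment attached to the nanobody, probably through a mixture of hydrophobic, electrostatic and hydrogen-bonding interactions. It persists through imidazole, high salt, ammonium sulfate precipitation and anion exchange. Activated carbon is a poor remedy because it can take most of the protein and still leave color.

**2. How should he purify the remainder?**

He should wash the immobilized nanobody with lauryldimethylamine N-oxide (LDAO), making all column solutions in 20 mM Tris, 150 mM NaCl, pH 8.0.

He first dialyzes the medium against PBS so that the protein binds well, loads the Ni-NTA, and washes with 20 column volumes of 20 mM imidazole. Next comes the decisive step, 20 column volumes of 1% LDAO, which frees the pigment. He then rinses out the detergent with 30 column volumes of buffer and elutes with 300 mM imidazole.

Other detergents are not equivalent. Triton X-100 has no effect, and Empigen helps only modestly despite being zwitterionic like LDAO.

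**3. What should he verify before committing the whole batch?**

Nanobody loss should be slight, but the method rests on a few related constructs. He should therefore process two small samples, one with LDAO and one without, and scan them against elution buffer at the same protein concentration. The broad pigment peak near 400 nm should vanish, leaving a colorless solution with nothing detectable across 350–500 nm.

He should also look for nanobody in the LDAO wash by SDS-PAGE and compare ovalbumin binding. If binding suffers, he can try 0.1–0.5% LDAO, rescanning because pigment removal at those strengths is uncertain. Any assay sensitive to detergent also requires measuring leftover LDAO.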